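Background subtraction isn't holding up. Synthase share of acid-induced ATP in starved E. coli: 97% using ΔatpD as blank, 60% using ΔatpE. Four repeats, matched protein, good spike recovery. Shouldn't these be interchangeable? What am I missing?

They aren't interchangeable, and you're missing a glucose pulse to check that each starved mutant can still make ATP without the synthase. ΔatpE removes the proton channel but can leave soluble F1, whereas ΔatpD removes catalysis but can leave Fo in the membrane. Your blanks are 3% and 40% of wild type, and neither necessarily matches its true background. I'd consider these causes in order.

1. Starved ΔatpD may have lost substrate-level phosphorylation too, inflating your 97%. Proton leakage through leftover Fo is a possible but unproven cause. Compare internal pH during the pulse, and check whether blocking Fo with DCCD moves its response towards ΔatpE.
2. The mutants may differ in reserves after starvation, leaving ΔatpE more ATP from substrate-level phosphorylation. Subtract each strain's own mock pulse, and see whether longer starvation removes the residual signal while sparing the glucose response.
3. One strain may be wrong or mixed, or have a polar cassette. Check both by PCR, confirm that neither grows on succinate, and complement if in doubt.

Next, split each of the three starved strains into acid, mock and 5 mM glucose pulses, sampling absolute ATP at 0, 15, 30 and 60 seconds, and following glucose and mock for five minutes. Run acid and mock with and without 50 µM CCCP. A rise that survives CCCP suggests substrate-level ATP, although its loss is ambiguous because CCCP also changes internal pH.

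Only subtract a mutant whose glucose response is near wild type. If only ΔatpE passes, take 60% as provisional and report its residual rise as unexplained. If neither passes, or both pass and still disagree, try a whole-operon deletion with the same glucose test, cross-checked against DCCD-treated wild type. Until then, report both mutant responses rather than a single percentage.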